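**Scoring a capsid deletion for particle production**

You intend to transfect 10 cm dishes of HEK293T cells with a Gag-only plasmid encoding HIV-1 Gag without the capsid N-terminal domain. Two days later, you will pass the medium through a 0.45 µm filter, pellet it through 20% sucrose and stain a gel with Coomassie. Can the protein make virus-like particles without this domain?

This particular deletion, expressed alone in HEK293T cells, gives a visible pellet band despite severely abnormal assembly. The cells carry large, dense membrane patches and no recognizable particles.

**Why the gel misleads:** It registers any Gag that passes the filter and sediments. Shedding on membrane fragments might account for the band, but nobody has tested that.

**What to do:** Transfect mutant, full-length Gag and empty vector together. At 48 hours, collect the medium and fix the same cells in 2.5% glutaraldehyde. Examine 60–80 nm sections by electron microscopy at 50,000×, however healthy the band looks. To say that no particles are released, you must also image mutant and full-length pellets resuspended without detergent, because sections can miss irregular particles.

**How to score it:** Full-length Gag should form spheres about 100 nm across, and you should repeat the experiment if it does not. Credit the mutant with particles if it shows spherical buds and free particles. If it shows only patches, record release of pelletable Gag with abnormal assembly in this system.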